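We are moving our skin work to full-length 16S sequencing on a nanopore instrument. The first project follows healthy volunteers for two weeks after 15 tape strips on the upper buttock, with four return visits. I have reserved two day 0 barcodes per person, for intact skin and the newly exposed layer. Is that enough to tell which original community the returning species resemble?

Reserve three, for separate patches stripped 0, 5 and 10 times on the buttock opposite the injury, plus barcodes for blanks. Use the 10-strip patch as your deep baseline. By about 15 strips bacterial DNA is generally undetectable, and longer reads of contaminants would still exaggerate the distance from baseline.

Keep 15 strips for wounding, and make four wounds so that each visit samples an untouched one.

Labs do not all see the same pattern, so check these depths beforehand by qPCR and use the deepest that dependably clears your blanks.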